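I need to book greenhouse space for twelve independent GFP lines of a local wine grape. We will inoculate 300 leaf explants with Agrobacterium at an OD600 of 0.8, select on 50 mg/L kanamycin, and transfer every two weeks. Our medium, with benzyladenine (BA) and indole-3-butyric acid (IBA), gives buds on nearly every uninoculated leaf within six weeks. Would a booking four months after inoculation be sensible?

Your date assumes that a step will work in the full procedure as it does in isolation. When earlier treatments change the material entering a step, its yield has to be established again. Here the budding rate comes from uninoculated leaves, and infected cells on kanamycin may not respond to the same hormones. The schedule is likely to be optimistic, and you could be paying for empty benches while waiting on callus that never buds.

Even with a suitable medium, expect confirmed plants from about 2% of explants at best. Twelve lines would take at least 600, with roughly eleven weeks for budding and elongation before rooting begins.

Postpone the booking and schedule a hormone screen on inoculated, selected explants. Change the auxin itself as well as its dose. In one cultivar, for reasons nobody knows, extra IBA does nothing, whereas indole-3-acetic acid (IAA) yields transgenic shoots. Start with 2.5 mg/L BA and 0.4 mg/L IAA, add 0.3 and 0.5 mg/L IAA because that optimum is uncertain, and retain a small control on your medium. Give each candidate about 150 explants across several infections, and keep its hormones unchanged from preculture through shoot formation. Size the main run from independent fluorescent shoots per inoculated explant, allowing for heavy losses, and book once shoots are rooting.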